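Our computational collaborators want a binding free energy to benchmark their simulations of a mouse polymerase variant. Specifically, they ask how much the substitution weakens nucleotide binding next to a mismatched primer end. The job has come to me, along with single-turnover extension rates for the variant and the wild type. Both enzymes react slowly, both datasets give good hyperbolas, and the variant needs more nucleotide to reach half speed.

A quick answer from the ratio of midpoints could pass off a change in catalysis as a change in binding. Either midpoint might exceed its net Kd severalfold, even with rapid release, if an additional nucleotide binds weakly and promotes incorporation. I can't assume that this cancels between enzymes, and a tenfold error in the ratio is about 1.4 kcal/mol.

What I need is an independent affinity for each protein. I'll attach a conformational reporter that leaves activity and fidelity intact, then run equilibrium titrations on dideoxy-terminated DNA. Since that primer may distort things, I'll follow closure by stopped-flow on both blocked and extendable DNA and measure release with a trap. A global fit including the quench time courses should give the initial dissociation constant and the closing and opening rates, from which net Kd = Kground/(1 + kclose/kopen).

Only then will I send ΔΔG = RT ln(Kd,variant/Kd,wild type), using normal-primer values. The second-nucleotide explanation has little evidence behind it so far, so it enters my model only if binding and product formation otherwise refuse to agree.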